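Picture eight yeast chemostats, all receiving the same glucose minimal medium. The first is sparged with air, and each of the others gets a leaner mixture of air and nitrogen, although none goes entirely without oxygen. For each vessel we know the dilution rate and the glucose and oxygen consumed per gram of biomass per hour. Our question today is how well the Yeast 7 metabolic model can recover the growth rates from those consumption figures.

A quick calculation will make the oxygen-starved cultures grow too fast. If you supply only glucose uptake, predicted growth is linear in glucose and misses the shift to fermentation. Supply oxygen as well, and Yeast 7 still overshoots at high glucose-to-oxygen ratios. The optimizer exploits a loop through a mitochondrial aspartate transport reaction, probably obtaining energy without respiration. That reaction is credited to Agc1, but Agc1 is documented to transport glutamate and to exchange aspartate for glutamate. The modeled step has no known support.

So, first, fix glucose exchange, r_1714, and oxygen exchange, r_1992, at each vessel's measured rates, writing uptake as negative.

Second, and this matters most, close the transporter for all eight vessels with `model.reactions.get_by_id("r_1117").bounds = (0, 0)`. Leave the genuine aspartate-glutamate exchanger alone.

Third, maximize growth with and without that block. Subtract the dilution rate, which equals growth at steady state, and plot the difference against the glucose-to-oxygen uptake ratio. The excess should shrink at the high end while sound predictions barely move.

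Fourth, if some excess survives, take the worst vessel, hold growth at its optimum, and minimize the sum of absolute fluxes. We call this parsimonious flux balance analysis. Look for internal fluxes far above substrate uptake and for unusually large exchanges. Minimization removes idle cycles, so a loop that remains is probably supporting growth.

Fifth, compare each reaction in that loop with its protein's documented function. Close unsupported reactions one at a time, rerunning all eight vessels after each change.

Only then may you tune ATP maintenance or rescale, because neither repairs a faulty network. Judge the outcome by slope and residuals too, as correlation ignores errors of scale.

Remember that this correction is untested anaerobically, where the model may not grow on minimal medium at all. For another release, repeat the third step before assuming the same fault.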